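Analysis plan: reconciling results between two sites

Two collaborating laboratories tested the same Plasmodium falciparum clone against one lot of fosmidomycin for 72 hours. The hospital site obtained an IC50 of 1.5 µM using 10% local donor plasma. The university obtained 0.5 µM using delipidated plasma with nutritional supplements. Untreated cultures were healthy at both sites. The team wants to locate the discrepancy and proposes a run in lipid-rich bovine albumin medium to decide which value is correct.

Our leading hypothesis is that both values are correct for their media. Plasma at only 10% provides a lipid, most likely geranylgeraniol, that parasites salvage once their own isoprenoid production is blocked. Removing lipids should make them around three times more sensitive without harming untreated cultures. An albumin run cannot arbitrate, because lipid-rich albumin carries prenols too. Nor does the university's value represent zero salvage, as some protection survives extraction.

Evidence for the size of this effect is thin, so one site will measure it directly:

1. Prepare whole and delipidated plasma from each of four donors, preventing donor differences from masking the shift.
2. Remove solvent by dialysis, then add 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the delipidated medium.
3. Assay both simultaneously in doubling dilutions reaching sixteenfold either side of 1.5 µM for whole plasma and 0.5 µM for delipidated plasma.
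4. Take the geometric mean of the donors' whole-to-delipidated IC50 ratios.

A ratio near three would account for the disagreement. A ratio near one would prompt an audit of stock preparation and readout.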